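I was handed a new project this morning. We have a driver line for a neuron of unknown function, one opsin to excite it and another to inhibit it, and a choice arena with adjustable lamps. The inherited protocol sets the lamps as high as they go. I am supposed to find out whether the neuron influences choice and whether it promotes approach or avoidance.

What could I conclude from that protocol? If nothing happened, I couldn't dismiss the neuron, because a phenotype can show up under faint light and fade under intense light. If activation caused avoidance, gentler activation might still cause approach. More animals would resolve neither doubt.

So brightness has to be a variable. I'll use 1, 5, 20 and 100 percent, separately for each opsin. Every level gets its own genetic controls, since the lamps alone may attract or repel. I'll light only the choice period, leave the pulse pattern unchanged, and write down the irradiance reaching the animals.

My main plot will show experimental minus control means against irradiance, with confidence intervals. I'll need corrected comparisons and a genotype-by-dose test before claiming that levels differ. I also need movement tracks, because an animal that cannot move isn't choosing.

Whatever works gets repeated in fresh animals, and every level goes in the report. Evidence on how common these reversals are is thin, so I won't presume that dim light wins. I'll look at the whole curve.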